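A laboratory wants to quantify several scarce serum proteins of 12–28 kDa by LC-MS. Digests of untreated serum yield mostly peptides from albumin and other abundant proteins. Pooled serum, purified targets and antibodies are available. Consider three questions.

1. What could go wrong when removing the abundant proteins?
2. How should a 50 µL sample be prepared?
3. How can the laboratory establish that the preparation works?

**Answer 1.** A rushed analysis could report targets as absent when they had been thrown away with the pellet. Acetonitrile separates these proteins only if the abundant ones precipitate before the small ones do. Diluting serum in PBS or phosphate lowers the percentage at which small proteins precipitate, closing that window. Retreating to 50% acetonitrile leaves more albumin, because abundant proteins come down between roughly 50% and 60%. The combination to start from is pure water and 60%.

**Answer 2.** Add 50 µL of pure water to the serum, then mix in 150 µL of acetonitrile. Sonicate in a bath for 10 minutes at 20 °C, and centrifuge at 12,000 × g for 10 minutes. Collect the supernatant and vacuum-dry it for digestion. Expect around 20 µg of protein to remain. Omit urea, since acetonitrile already partly unfolds proteins and urea may hold albumin in solution. Avoid ammonium bicarbonate as a diluent too, although its effect is unconfirmed.

**Answer 3.** The salt effect has only qualitative support, and serum contributes salt of its own, so check the window at the working dilution. Prepare pooled serum at 45–70% acetonitrile in five-point steps. For a final fraction f, add the aqueous volume multiplied by f/(1 − f). Examine every supernatant and pellet, using a stained gel for abundant proteins and an immunoblot for each target. A clean gel alone says nothing about target loss. Select the lowest percentage that clears albumin and retains the targets. If none does, try more water before reducing the percentage.

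Finally, spike equal amounts of intact target into serum before precipitation and into a matched supernatant afterwards. Subtract the unspiked signal from each, then divide the first by the second to obtain recovery. Do this for every target, because labelled peptides added later cannot account for protein lost in the pellet.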